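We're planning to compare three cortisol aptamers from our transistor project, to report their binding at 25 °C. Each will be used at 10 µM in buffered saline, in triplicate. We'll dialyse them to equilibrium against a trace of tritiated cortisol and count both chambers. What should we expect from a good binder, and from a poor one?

Several candidates under a single condition always make me pause, since a test can flatter whichever happens to suit it. Recorded and simulated grid cells, for example, swap places in pattern clarity when the rule for sampling time points changes.

On transistors, temperature can erase or invert an aptamer's signal while it goes on binding, probably by altering how it refolds. But that requires a readout that depends on a change of shape, and yours has none. Bound cortisol accumulates on the DNA side whether the aptamer rearranges or not.

Expect excess counts in that chamber from a good binder, and nearly equal counts from a poor one. With equal volumes sampled, subtract the buffer side from the DNA side to get bound cortisol, and divide by the buffer side. Run it as planned, and rank binding at 25 °C by that ratio.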